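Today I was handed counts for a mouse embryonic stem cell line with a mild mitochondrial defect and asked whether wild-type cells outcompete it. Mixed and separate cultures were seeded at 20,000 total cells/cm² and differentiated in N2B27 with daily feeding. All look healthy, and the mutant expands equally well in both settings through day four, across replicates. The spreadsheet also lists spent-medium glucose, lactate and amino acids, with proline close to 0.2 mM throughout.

Before I accept a negative, I want to know that elimination had a chance to happen. I would doubt it in crowded or underfed wells, where proline can probably run low enough to leave the protective ATF4 response on and let defective cells persist. Reports on that density effect are mixed, so it needs checking against the actual cultures.

These were seeded sparsely, and the spent medium still holds the normal amount of proline. That settles the concern, because there was no shortage to shelter the mutant. I have no reason to request a new seeding series or a supplement.

I will do the ordinary analysis. For each replicate, I will divide final mutant numbers by seeded numbers, take the ratio of coculture expansion to monoculture expansion, and subtract it from one. Matching expansions put elimination near zero, and I will give a confidence interval to show how large an effect could have been missed. My report will say that this line shows no detectable elimination by wild-type cells through day four under these conditions.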